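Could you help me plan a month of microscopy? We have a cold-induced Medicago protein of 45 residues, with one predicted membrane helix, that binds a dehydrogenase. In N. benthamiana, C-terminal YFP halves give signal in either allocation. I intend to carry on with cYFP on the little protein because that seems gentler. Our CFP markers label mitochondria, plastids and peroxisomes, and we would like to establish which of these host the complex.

Spend the first session on both allocations. Your protein weighs about 5 kDa, so even the 9 kDa fragment could block a targeting signal. A complex that normally occupies two organelles can then shine convincingly in just one, with nothing in the image to warn you.

In week one, prepare six mixes, covering two allocations times three markers. Add noninteracting controls and samples with each fluorophore alone. Combine strains equally to a total OD600 of 0.3, and compare living leaf pieces on day three. Start cloning N-terminal fusions now, giving the small protein priority, and check whether lysines or arginines border its helix, since they may direct targeting.

In weeks two and three, complete three independent experiments and run an inoculum series on either side of the starting density. Higher expression can add compartments or produce aggregates. Without pooling allocations, obtain Pearson and thresholded Manders values from around ten regions, using Costes randomization for significance. Follow puncta over time to confirm sustained movement with the marker. Draw intensity profiles too, since yellow extending past an internal marker points toward the outer membrane.

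In week four, put the N-terminal fusions through the same panel, adding ER and Golgi markers if anything remains unidentified. Also image each protein alone, fused to complete YFP. A destination that requires the partner may reflect recruitment, although the joined halves essentially never separate and can trap a complex.

Allow extra time if the configurations differ. Describe all of them, then delete the suspected signal in a construct tagged at the opposite end. Loss of the same organelle would support obstruction by the tag. Antibody localization of the untagged protein provides an independent check.

There is too little evidence to say how common this behavior is, but do not declare any organelle negative from one construct pair.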